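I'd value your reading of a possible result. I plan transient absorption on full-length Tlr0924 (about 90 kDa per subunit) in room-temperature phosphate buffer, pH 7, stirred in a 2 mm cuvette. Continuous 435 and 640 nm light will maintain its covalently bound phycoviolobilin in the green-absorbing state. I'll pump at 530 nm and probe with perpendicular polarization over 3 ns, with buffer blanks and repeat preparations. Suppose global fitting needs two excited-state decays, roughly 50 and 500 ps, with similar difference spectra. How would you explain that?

My first question is whether perpendicular probing could create one of these decays, since it mixes population kinetics with loss of anisotropy. A 90 kDa protein in water has a rotational correlation time of roughly 40 ns, and a dimer is slower still. Over 3 ns, anisotropy would fall from at most 0.4 to about 0.37, changing the signal by around 5%, and by under 1% over 500 ps. The bilin is covalently attached and tightly packed, so large independent swings are also unlikely. Depolarization would tend to increase the perpendicular signal, and it could hardly supply a substantial decay at either lifetime.

Then I consider what else the background lights do. Tlr0924 can carry phycocyanobilin as well as phycoviolobilin, and 435 nm light drives both out of their blue-absorbing states. However, the 640 nm light returns the red-absorbing phycocyanobilin form to its blue-absorbing state, which barely absorbs at 530 nm. Any remainder would reveal itself through a distinctly redder bleach, so two similar spectra argue against it. The continuous lights excite a negligible fraction of molecules at any instant, while stirring and reconversion limit photoproduct accumulation. Phosphate at pH 7 and the cuvette should contribute little beyond the artifact around time zero, far earlier than 50 ps.

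I would therefore read both components as real excited-state decays of green-absorbing phycoviolobilin, most likely from ground-state conformational subpopulations decaying in parallel. Small differences in ring twist or hydrogen bonding can leave the spectra similar while changing the barrier to twisting about the C15=C16 bond. A tenfold rate difference needs only about 6 kJ/mol at room temperature. Sequential relaxation within the excited state could fit too, and a broader distribution can resemble two exponentials, so I would present heterogeneity as the likeliest explanation without claiming exactly two conformers.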